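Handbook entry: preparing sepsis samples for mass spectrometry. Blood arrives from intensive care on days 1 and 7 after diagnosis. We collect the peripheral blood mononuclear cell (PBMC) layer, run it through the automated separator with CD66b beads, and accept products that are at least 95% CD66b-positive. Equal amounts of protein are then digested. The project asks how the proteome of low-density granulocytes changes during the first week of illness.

Measure the CD14⁺ share of every product before lysis. In sepsis, the beads can retain CD66b-low CD14⁺CD15⁻ monocytic cells along with CD66b-high CD14⁻CD15⁺ granulocytes. Both count toward the 95%, so a changing mixture could look like a changing granulocyte proteome.

1. Stain aliquots of the input and product for viability, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR. The pair shows what the separator enriched.
2. Display CD66b against CD14 for live single cells. Keep the scatter gate wide enough for monocytes, since cells excluded from the plot still enter the digest. Use CD15 only as support, because it can resolve these populations poorly in sepsis.
3. Define positivity with fluorescence-minus-one controls, and place the low/high boundary between the populations you see. Record both percentages for each patient and day, since one preparation cannot stand for another.
4. For a granulocyte proteome, sort CD66b-high CD14⁻ cells. Alternatively, remove CD14⁺ cells before selection and stain again to confirm removal.
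5. Label any unseparated product as CD66b⁺ cells enriched from PBMCs, with both percentages. If these were never measured, say that either cell type may be present.
6. For mixed products, check whether monocytic proteins follow the CD14⁺ share and whether the day effect survives adjustment for it. Equal protein loading does not correct composition.
7. Describe resemblance to myeloid-derived suppressor cells (MDSCs) as a phenotype. The granulocytes resemble PMN-MDSCs, and the monocytic cells resemble M-MDSCs if HLA-DR is low. An unqualified label requires T-cell suppression by that subset.

Evidence for this mixture is limited, and its frequency and mechanism are unknown, so rely on your own staining. Image some double-positive events to check whether they are single cells or monocytes attached to neutrophils.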